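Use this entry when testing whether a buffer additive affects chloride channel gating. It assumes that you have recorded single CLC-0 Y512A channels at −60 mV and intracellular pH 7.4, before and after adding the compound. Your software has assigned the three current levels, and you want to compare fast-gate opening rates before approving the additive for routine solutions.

An apparent slowing may really be extra inactivation. Even untreated Y512A closes its slow gate often, and episodes under 200 ms are easily mistaken for fast closures. For each condition, fit τ₀ to the straight beginning of the semilogarithmic cumulative zero-current dwell distribution. Drop zero-current events above 5τ₀, typically about 50 ms in controls, including the steps into and out of them. Divide the remaining openings by 2T₀ + T₁, where T₀ and T₁ are the retained times with zero and one pore open. Alternatively, run the assay on C212S, which inactivates far less.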